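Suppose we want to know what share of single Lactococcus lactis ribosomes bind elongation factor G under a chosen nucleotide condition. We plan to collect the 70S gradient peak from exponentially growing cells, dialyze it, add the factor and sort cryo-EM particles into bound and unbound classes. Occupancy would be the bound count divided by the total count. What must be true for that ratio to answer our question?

The denominator must consist of single ribosomes, so follow how a particle gets into it.

The gradient selects material by how it sediments during the spin. The microscope records that material later, after collection, dialysis and freezing. Nothing in this sequence certifies that each imaged ribosome is alone. Indeed, for at least one L. lactis strain, exponential-phase 70S material prepared this way displays abundant 100S dimers. The species forms such pairs through its long hibernation promoting factor, HPF.

Now let the images contain M single ribosomes and D dimers. Picking individual ribosomes can admit both halves of each dimer, giving M + 2D particles. The share belonging to dimers is then

f = 2D / (M + 2D).

If factor occupancy is p among singles and q among paired ribosomes, the combined result is

observed occupancy = (1 − f)p + fq.

The error relative to p is f(q − p). We have no grounds to assume that q equals p, but the error cannot exceed f in size. The useful step is therefore to measure f before committing the sample.

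Make a screening grid from the dialyzed material, because that is what enters the experiment. Choose uncrowded areas to limit chance contacts, and count a few hundred ribosomes. Include a pair in D only when the two 30S subunits are joined, confirming this geometry in 2D class averages. The resulting f applies to the grid and should not be read as the proportion in the tube.

A small f allows the preparation to serve as monomers, with f reported beside the occupancy. A large f disqualifies it, although its pairs may be useful for a separate dimer structure. The first substitute worth testing is ribosomes from cells lacking HPF or its C-terminal domain.

We will add elongation factor G only to a preparation whose f is small compared with the occupancy error we can tolerate.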